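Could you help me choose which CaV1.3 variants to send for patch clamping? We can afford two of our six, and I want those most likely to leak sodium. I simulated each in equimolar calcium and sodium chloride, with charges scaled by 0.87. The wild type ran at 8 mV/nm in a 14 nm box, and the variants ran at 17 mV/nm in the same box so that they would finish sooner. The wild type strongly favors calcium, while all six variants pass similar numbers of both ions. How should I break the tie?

Rerun the variants at 8 mV/nm before choosing any of them. Effective voltage is the scaling factor times the field times the box height, so your wild type experienced about 97 mV and your variants about 207 mV. That difference alone can take a simulated CaV1 pore from a strong calcium preference to almost none. The tie may therefore say nothing about the mutations.

Use replicates totaling tens of microseconds per construct, as sodium crossings will be rare wherever calcium still blocks the filter. Add sodium-only runs at 97 mV, and compare sodium conductance, Nq/(tV), with and without calcium. Here N is the count, q the unscaled charge and t the time. Inspect filter occupancy too.

Then rank the variants by their Ca²⁺/Na⁺ ratios at 97 mV, with counting intervals, and pick two that fall clearly below the wild type, if any do. Keep the older ratios in a separate table. The voltage at which selectivity fades is not well mapped, so a wild-type run at 17 mV/nm would be a useful check on your own model.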